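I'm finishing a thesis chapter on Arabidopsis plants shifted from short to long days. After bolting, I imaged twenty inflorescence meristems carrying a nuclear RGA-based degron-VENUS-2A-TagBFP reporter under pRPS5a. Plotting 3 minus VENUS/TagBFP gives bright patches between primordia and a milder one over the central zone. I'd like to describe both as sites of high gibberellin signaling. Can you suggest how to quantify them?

The central patch needs another line before you can call it signaling. With this promoter and these fluorophores, the ratio drops at the center even when VENUS has no degron. Subtracting from 3 turns that drop into an apparent hotspot.

Grow an otherwise matched degron-free line under your light regime, verify expression in its meristems, and use identical imaging settings. Within one cell layer, align plants by center and primordia. Scale each control to its peripheral median and average by position to get B(x). Redraw your map as 3 − R/B(x), where R is VENUS/TagBFP, checking that 3 exceeds every ratio. Show B(x) too, since this adjustment is unvalidated and presumes equal proportional bias in both lines.

For statistics, take each plant's uncorrected center/periphery ratio, divide the sensor average by the control average, and bootstrap both sets of plants. A result convincingly below one supports your central claim, which may well be partly right. The patches between primordia can be interpreted directly wherever the control is flat.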